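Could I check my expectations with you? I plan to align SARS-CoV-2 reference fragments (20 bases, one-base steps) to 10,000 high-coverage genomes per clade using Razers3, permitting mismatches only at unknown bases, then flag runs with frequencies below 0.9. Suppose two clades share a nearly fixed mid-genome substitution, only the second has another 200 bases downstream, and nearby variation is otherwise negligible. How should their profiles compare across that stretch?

Each fragment asks whether a genome contains that exact reference sequence, allowing for unknown bases. A substitution therefore removes the match for all 20 fragments that overlap it and leaves their neighbours alone.

I would first consider whether the fragment length could hide or blur a mutation. Short fragments could find a substitute match elsewhere, but there are about a trillion possible 20-mers and only about 60,000 positions across both strands, so the chance is roughly one in twenty million per fragment. A real repeat would have to rescue many overlapping fragments to erase a dip, which is very unlikely mid-genome. Long fragments could merge neighbouring changes, but they would need to be about ten times longer to bridge your 200 bases.

The other concern is that the clades may have been sequenced with different primers or pipelines, so their missing data needn't cancel. An N at the mutated site counts as a reference match and lifts the bottom of the dip. If your settings allow it, a long run of Ns could also attract spurious matches, so it is worth checking that hits land at the expected position. However, about 90% of a clade's genomes would need to be rescued this way to lose the flag. That is implausible for high-coverage genomes, and a modest difference in dip depth is much more likely.

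You should see both profiles sitting near 1, with the same sharp dip towards zero across 20 consecutive fragments at the shared substitution. If that site is p and you index by fragment start, the dip runs from p−19 to p. Only the second clade should dip again, from p+181 to p+200, provided that substitution is also nearly fixed. The 180 intervening fragments return to baseline, giving one flagged run in the first clade and two separate runs in the second.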